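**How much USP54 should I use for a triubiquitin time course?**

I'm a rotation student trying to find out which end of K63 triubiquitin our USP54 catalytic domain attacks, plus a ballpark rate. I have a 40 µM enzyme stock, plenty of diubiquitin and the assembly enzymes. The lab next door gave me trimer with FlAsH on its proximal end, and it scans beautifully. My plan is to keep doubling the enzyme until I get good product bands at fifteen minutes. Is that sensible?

**Accepted answer**

Start around 300 nM, but use different chains. FlAsH impairs USP54, so your doubling series would find the amount of enzyme that hides the interference, and you would report the enzyme as slower than it is. You can't fix the number afterward, because the size of the effect isn't established. A desalting column may not save you either, since it's unclear whether bound or loose dye does the damage.

You already have most of what you need to make a TAMRA version.

1. Express ubiquitin with its last glycine swapped for a short tail containing a single cysteine. It can only end up proximal.
2. Mix 180 µM K63 diubiquitin with 1.8 mM of that acceptor, plus E1, UBE2N/UBE2V1 and Mg-ATP. Leave it at 37 °C until the dimer is gone, and purify the trimer by cation exchange.
3. Give it an hour at room temperature with 1.1 equivalents of TAMRA–maleimide in PBS plus 1 mM TCEP. Stop with 5 mM DTT, dialyze, and finish on a size-exclusion column.
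4. Do your enzyme titration on **unlabeled** trimer at 3 µM, in PBS plus 5 mM DTT at room temperature. You can do this while cloning, and it already gives you the ballpark rate.
5. At that enzyme concentration, check by Coomassie that TAMRA chains are cut as quickly as unlabeled ones. If they aren't, try undyed tagged chains to test the tail, and plain chains spiked with dye to test carryover.
6. Take points from 1 to 60 minutes, run a 4–12% Bis-Tris gel, scan for TAMRA, and then stain.

Judge direction from lanes where little has been cut. Glowing monoubiquitin with dark diubiquitin means the proximal bond went first, which is what USP54 normally does. Glowing diubiquitin means the distal bond did. Finally, fit the fraction of trimer left to exp(−k_obs·t), and call the result an apparent rate.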